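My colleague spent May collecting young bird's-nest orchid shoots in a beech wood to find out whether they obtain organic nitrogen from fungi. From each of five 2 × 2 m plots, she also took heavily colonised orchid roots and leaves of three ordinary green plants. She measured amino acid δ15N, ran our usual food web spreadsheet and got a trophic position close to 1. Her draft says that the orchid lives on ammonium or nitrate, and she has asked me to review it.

Most people would start with that spreadsheet, but it cannot support her conclusion. It subtracts phenylalanine (Phe) from glutamic acid (Glu), treating Phe as an unchanged record of the food. In mycoheterotrophs, Phe can sit some 10–20‰ above the fungus, while Glu stays near the already elevated fungal value. Subtraction therefore erases the evidence.

I recommend reanalysing the same measurements. Within every plot, she should subtract the green plants' mean δ15N from the orchid's, once for Glu and once for Phe. She should then calculate shoot minus colonised root for both compounds. Fungal organic nitrogen uptake is supported if both clearly exceed the spread of the green plants and Phe shows the larger rise over the roots.

Roots only approximate the fungus, and the expected offsets rest on little evidence, so isolated fungal tissue would make a useful check. She should also see whether bulk δ13C, δ15N and nitrogen concentration agree. The revised draft should leave carbon supply and degree of dependence open, and state that proof of transfer needs tracers.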